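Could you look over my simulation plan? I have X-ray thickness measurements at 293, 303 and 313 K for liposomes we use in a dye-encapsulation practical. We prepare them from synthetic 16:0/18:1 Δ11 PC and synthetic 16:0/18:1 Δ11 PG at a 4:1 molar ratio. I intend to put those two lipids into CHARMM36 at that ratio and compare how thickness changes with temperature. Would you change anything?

Copying the main lipids is the usual approach, and it can over-order a bilayer when it inflates a natural extract's saturation or discards its chain variety. Restoring saturation and replacing Δ11 with Δ9 may then compensate, though results are mixed and need checking against the full composition. Your liposomes, however, contain just two synthetic lipids, so your model omits nothing and its 50% saturation is correct. Keep Δ11 and the 4:1 ratio, equilibrate replicates at each temperature, and check their thicknesses against your X-ray values as planned.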